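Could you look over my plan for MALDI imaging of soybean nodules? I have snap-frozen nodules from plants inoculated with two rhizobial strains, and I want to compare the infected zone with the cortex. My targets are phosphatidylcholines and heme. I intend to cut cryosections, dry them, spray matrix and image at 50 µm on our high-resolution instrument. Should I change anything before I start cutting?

Go ahead with your cryosections. Fresh-frozen nodule tissue becomes a concern when you need an enzyme to release N-glycans from proteins in the section. Those proteins may wash away or remain inaccessible, so formalin fixation and paraffin embedding are the default for that work. Even there, the evidence is slight and differs between laboratories, so you would check it on a pilot section.

Your targets are lipids and heme, which are detected directly, without washing or digestion. Paraffin processing would harm this experiment, because ethanol and xylene extract lipids and small metabolites.

Keep the nodules frozen while cutting, and thaw-mount sections from both groups on the same indium tin oxide slide. Dry them promptly in a desiccator, apply your usual matrix and acquire in positive mode. Your 50 µm pixels suit a comparison of tissue zones.

Run one spare section first. Confirm the accurate masses of your targets, and check that their signals follow the anatomy without spreading into cracks or beyond the edge. Then image several independent nodules per group.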